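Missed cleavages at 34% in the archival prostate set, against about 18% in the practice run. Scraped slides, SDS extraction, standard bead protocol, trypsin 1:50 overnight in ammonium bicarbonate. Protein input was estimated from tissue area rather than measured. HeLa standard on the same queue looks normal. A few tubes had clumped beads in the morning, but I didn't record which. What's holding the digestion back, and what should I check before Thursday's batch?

My best bet is incomplete reversal of formalin crosslinks, assuming the archival tissue is older than your practice material. Modified lysines resist trypsin. Heat for 60 to 90 minutes at 95 °C in SDS with 100 to 300 mM Tris, pH 8 to 8.5, and sonicate.

Next is too little trypsin, because area predicts protein poorly. Run a BCA before adding reductant, then use trypsin/Lys-C at 1:20 in fresh buffer at pH 8. Clumping or SDS carryover could also contribute, so wash three times with 80% ethanol, avoid drying the beads hard, disperse them by bath sonication and shake at 1,000 rpm. The normal HeLa clears the instrument but doesn't test your digestion.

Today, plot missed cleavages per sample. A few outliers suggest clumping, a rise with peptide yield suggests insufficient enzyme, and a stronger bias towards lysine than in the practice run suggests fixation. Check whether any slides were stained, too. For H&E slides, reduce and alkylate after the bead washes, since doing it in the stained lysate can cut peptide yield and may hinder digestion.

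Before Thursday, split two or three leftover lysates four ways: unchanged, extra heating, extra enzyme and both. Include the practice material, since failure there would implicate your reagents. If there's no time, make all the changes together.

Should the rate stay high but uniform, the data are usually still usable. Allow three missed cleavages in the search and include batch in your model.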